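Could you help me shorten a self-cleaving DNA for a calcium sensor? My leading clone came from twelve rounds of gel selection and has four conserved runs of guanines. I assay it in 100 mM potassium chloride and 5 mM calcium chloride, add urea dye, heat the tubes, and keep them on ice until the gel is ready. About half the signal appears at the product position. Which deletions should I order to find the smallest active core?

The natural first move is to trim each end and keep whatever preserves the band. Here, that could map the core of a fold with no catalytic activity. Your potassium enters the urea dye, where guanine-rich strands can refold within minutes of cooling and then migrate like product. Hold the order until you have done the following.

1. Repeat the assay, stopping with twofold EDTA over calcium. EDTA leaves potassium available, so also ethanol-precipitate and wash with 70% ethanol.
2. Take up the pellet in 7 M urea and EDTA without added salt. Give it five minutes at 90 °C and load directly from the block.
3. Label opposite sides of the cleavage site with different dyes. Cutting separates the colors into two fragments, whereas folding keeps them together.

Guanine runs alone cannot decide this, since true catalysts have them too. If both fragments appear, order stepwise end deletions and assay them this way. Otherwise, test your other families, and reselect from an early round with this preparation if folded strands dominate.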